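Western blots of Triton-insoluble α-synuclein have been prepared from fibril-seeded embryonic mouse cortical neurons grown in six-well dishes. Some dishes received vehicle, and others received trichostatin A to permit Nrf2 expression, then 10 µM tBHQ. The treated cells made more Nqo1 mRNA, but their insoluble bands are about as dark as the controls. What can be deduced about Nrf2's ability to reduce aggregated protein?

The telling detail is 10 µM tBHQ, where neurons begin showing Nrf2-independent stress. Since oxidative stress favours aggregation, a plausible but unproven model is:

Change in burden = stress-driven gain − Nrf2-driven loss.

Unchanged bands could therefore mean that two effects cancel. To separate them, hold activation constant and minimise stress. After 8-hour titrations, plot Jun in pure neurons (stress) against Srxn1 in astrocytes (activation) for tBHQ and CDDO-TFEA. At equal, strong activation, choose the point with baseline Jun and confirm survival at 24–48 hours. This favours about 250 nM CDDO-TFEA, which should lighten the insoluble band after trichostatin A.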